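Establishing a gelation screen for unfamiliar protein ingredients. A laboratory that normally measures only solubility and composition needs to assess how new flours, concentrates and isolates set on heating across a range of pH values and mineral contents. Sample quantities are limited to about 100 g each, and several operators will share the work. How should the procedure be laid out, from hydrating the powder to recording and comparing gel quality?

I would use a two-stage tube screen, finding the least gelling concentration first and then varying pH and salt. With 5 g samples, it should take about half of each powder.

Prepare dispersions at 4 to 16% protein in 2% steps, or 5 to 25% solids for flours, where starch contributes much of the set. Stir for an hour, hydrate overnight at 4 °C, adjust to pH 7 and make up to weight. Remix, heat in identical capped tubes at 95 °C for 30 minutes, cool in water and refrigerate overnight. Record the lowest concentration at which duplicates stay put when inverted for 30 seconds.

Next, work two percentage points above that at pH 4.5, 5.5 and 7, each with no added salt, 200 mM sodium chloride or 20 mM calcium chloride, in duplicate. Degas by vacuum or a brief spin and remix gently before adding calcium or acid, since either can thicken a concentrated dispersion enough to trap bubbles that heating merges into voids. Adjust pH after adding salt, which shifts it, and record conductivity because powders bring their own minerals.

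Score each tube as liquid, paste, weak gel or firm gel, photograph it and a cut face, and weigh any released liquid. A soft gel with holes may reflect air rather than poor gelling, so remake it with better degassing before marking it down. Repeat promising conditions on another day at a common protein concentration, measuring penetration force with a texture analyser or a flat rod lowered onto the gel on a balance.

Give operators one worksheet and reference photographs, and include the same egg white powder in every run to reveal drift.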